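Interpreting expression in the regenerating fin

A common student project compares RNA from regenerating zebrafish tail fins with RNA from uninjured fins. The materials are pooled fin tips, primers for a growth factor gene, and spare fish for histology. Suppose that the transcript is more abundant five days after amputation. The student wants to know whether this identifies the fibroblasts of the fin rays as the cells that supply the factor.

Crediting the fibroblasts at once would turn a measurement of mixed tissue into a claim about one cell type. The mixture includes red cells, which in fish are nucleated. In adult newt forelimbs, such cells accumulate in blastema vessels, and the bulk-enriched gene Newtic1 marks them rather than resident cells. This connection is not established in fins, and findings vary among laboratories, so it must be checked in the fish at hand.

A practical first assay uses whole blood. A positive result calls for testing purified erythrocytes, since leukocytes are also present. A negative result leaves blood at the wound in question.

Next, localize the target in five-day regenerates, for example with an antibody. Identify erythrocytes and vessel walls explicitly, because nuclear dyes label red cells and fibroblasts alike. As growth factors can move after secretion, in situ hybridization alongside a globin probe is worth trying. Transcript concentrated in globin-positive cells, compared with surrounding cells, implicates them as a source.

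Pending localization, the student should attribute the increase to the whole fin tip and list red cells among its possible origins.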